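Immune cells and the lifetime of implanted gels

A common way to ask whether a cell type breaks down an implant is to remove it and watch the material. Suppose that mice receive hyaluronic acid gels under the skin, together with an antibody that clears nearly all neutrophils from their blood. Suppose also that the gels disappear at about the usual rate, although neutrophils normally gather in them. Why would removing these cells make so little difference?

The removal is incomplete where it matters. For one subcutaneous cryogel and antibody regimen in young mice, roughly a sixth of the usual implant neutrophils remain at day 10. That gel barely degrades when the phagocyte oxidase is disabled. The survivors may supply enough oxidant, or macrophages, which share the enzyme, may be responsible.

With any gel or regimen, therefore, follow an unchanged curve by counting neutrophils in and around the implant. Sample depleted and isotype-treated animals on day 1 and near the control half-life. Stain Ly6G intracellularly, because treatment masks it on the surface. These counts establish only whether the depletion can be interpreted.

Next, follow gels for two months in gp91phox-deficient mice and matched controls. A stall demonstrates oxidase dependence. Also follow gels after irradiation and marrow transplantation, where breakdown of the cryogel begins at about three weeks, as neutrophils arrive. Both interventions affect macrophages too, so neither identifies the cell.

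Call neutrophils dispensable if an independent marker confirms their absence throughout normal degradation. If any remain, report their role as unresolved.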